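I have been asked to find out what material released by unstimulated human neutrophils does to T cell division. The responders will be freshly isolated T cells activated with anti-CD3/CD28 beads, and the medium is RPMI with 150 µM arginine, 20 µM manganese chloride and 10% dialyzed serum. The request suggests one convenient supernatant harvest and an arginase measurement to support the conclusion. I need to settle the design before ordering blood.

I should measure proliferation across conditioning times, pairing each supernatant with one made under arginase inhibition. A single harvest would give me an answer that depends on the day I picked. In this medium, supernatant taken within minutes or at 24 hours boosts proliferation, 48-hour supernatant suppresses it, and 72-hour supernatant abolishes it. Arginase is already quite active at 24 hours, so the enzyme reading could point me the wrong way. It takes time to deplete the arginine, and that depletion then conceals stimulation that is still there.

First, I will set up neutrophils at 2.5 million/ml for harvests at 30 minutes and 24, 48 and 72 hours. Density matters, since 72-hour suppression is complete from 1.25 million/ml but absent at 0.25 million. I must also avoid substituting standard RPMI, whose roughly 1 mM arginine can prevent suppression.

Second, each culture gets a partner containing 1 mM nor-NOHA from the beginning. I expect this to make no difference at 24 hours and to convert suppression into a boost at 72.

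Third, I will incubate cell-free medium alongside, with and without the drug. The inhibitor carries over and might affect T cells itself.

Fourth, I will confirm that suppression comes from arginine loss by preventing it with 500 to 1,000 µM arginine or 100 µM INCB001158, again added when conditioning starts.

Fifth, I will clear the supernatants of cells, apply them to the bead-activated T cells, and compare thymidine incorporation with that in the matching cell-free medium.

Whether the boost holds in complete serum is not known. If we want to switch, I will repeat the inhibited cultures and cell-free controls in both sera and compare raw counts, switching only if both show it.

For now I will order enough blood for four paired harvests and report the direction at each time.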